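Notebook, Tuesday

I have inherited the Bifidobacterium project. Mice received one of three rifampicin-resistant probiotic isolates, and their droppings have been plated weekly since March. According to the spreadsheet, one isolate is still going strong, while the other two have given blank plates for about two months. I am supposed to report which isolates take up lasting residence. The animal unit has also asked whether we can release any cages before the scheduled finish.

What have those plates actually measured? They show what leaves the mouse, and my question concerns what stays inside. A strain can go unseen in droppings this long and still be in gut contents, sometimes at ten to a hundred times the fecal detection limit. So every cage stays until the common endpoint.

On that day I will take a last pellet, then collect proximal small intestinal, ileal, cecal and colonic contents separately with clean instruments. I will weigh, homogenize, dilute and plate each on our usual selective agar. CFU/g is colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Entering one colony gives me each sample's limit, which will be higher for scant contents.

Then I can compare loads and positive fractions by segment. Where the gut is positive and the pellet blank, I will confirm colony identity and record carriage without detectable shedding.

I should not assume I will find any. The evidence comes from one enterobacterial background, and only my paired samples can tell me whether bifidobacteria behave similarly.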